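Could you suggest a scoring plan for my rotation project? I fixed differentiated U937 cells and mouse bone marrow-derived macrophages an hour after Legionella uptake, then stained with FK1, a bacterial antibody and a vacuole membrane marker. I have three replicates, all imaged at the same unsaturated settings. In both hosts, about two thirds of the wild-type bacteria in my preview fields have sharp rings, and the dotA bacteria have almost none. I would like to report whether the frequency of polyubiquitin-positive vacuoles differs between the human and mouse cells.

Go ahead and count rings in the images you have. Such comparisons go wrong when FK1 lights up one host's cytosol so strongly that coated vacuoles blend in, including those of the wild-type control. You see sharp wild-type rings and almost no dotA rings in both hosts, so the signal is detectable in each. Your preview also fits the usual 55–80% or so for these cells scored intact.

1. Code the files so that you do not know the strain or replicate while scoring.
2. Select vacuoles in the bacterial and membrane channels before opening the FK1 channel. Otherwise, bright rings will attract your eye and inflate the percentage.
3. Look over the cytosol in each replicate. To document visibility, calculate (rim mean − adjacent cytosol mean) / cytosol standard deviation for some vacuoles from each host. This is a practical guide with no validated cutoff.
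4. Use the dotA vacuoles to set the threshold for a positive call, following the same rule in both hosts.
5. Score at least 100 vacuoles for each strain, host and replicate.
6. Decode the files and confirm that the controls separate throughout. Experience with U937 background varies between laboratories for unknown reasons, so this is worth checking in every staining batch.
7. Plot the replicate percentages with dotA alongside, and report the difference between hosts with its uncertainty, treating each independent experiment as one observation.

If a future batch had cytosol bright enough to hide wild-type rings, you would gently break fresh cells of both types and stain vacuoles from the postnuclear supernatant. For this dataset, that is only an optional cross-check, and it adds handling that can lose fragile vacuoles. Your intact-cell percentages answer the question, and a representative image of each control will show readers why they can be trusted.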